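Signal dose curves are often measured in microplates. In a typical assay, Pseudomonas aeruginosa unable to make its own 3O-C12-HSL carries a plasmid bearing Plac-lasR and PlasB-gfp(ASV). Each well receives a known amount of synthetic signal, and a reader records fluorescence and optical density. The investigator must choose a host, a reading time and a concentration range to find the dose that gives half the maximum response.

The host matters most. Deleting chromosomal lasR seems harmless when the plasmid carries a copy, but Plac-lasR can yield no detectable activity in this species. Use a ΔlasI strain with lasR intact. Accept a lasR deletion only after demonstrating complementation, by comparing both hosts with solvent and 1 µM signal for about six hours.

An early reading can understate sensitivity. The tagged GFP may have a half-life near six hours, so wells brighten over hours and fade over longer still. Transfer induced cells to buffer lacking nutrients and signal, and fit F(t) = A·exp(−kt) + background. With growth rate µ, the half-time to steady state is ln(2)/(k + µ). Inoculate with uninduced exponential cells, and record fluorescence and density in every well for at least six hours.

A series ending at 1 µM may miss the maximum and therefore misplace the midpoint. Include solvent and logarithmically spaced doses from about 1 nM to at least 10 µM. Establish the plateau before sampling finely around the midpoint.

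Findings are not uniform across laboratories, so perform these checks for each strain and construct.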